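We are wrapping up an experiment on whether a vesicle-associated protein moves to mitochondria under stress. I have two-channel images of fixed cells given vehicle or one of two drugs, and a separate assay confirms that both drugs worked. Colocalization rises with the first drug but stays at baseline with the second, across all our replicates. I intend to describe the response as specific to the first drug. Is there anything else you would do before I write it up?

Check where the protein sits under each drug by drawing intensity profiles across mitochondria. The second drug may produce puncta alongside them, which colocalization can miss entirely. Avoid normalizing to a surrounding ring, since those puncta would make recruitment look like depletion.

If the peaks are offset, measure each punctum's distance to the nearest mitochondrial edge in all three groups. Compare these distances with random placements in the same region to allow for crowding. Call the response drug-specific only if the second drug also leaves proximity unchanged relative to vehicle.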